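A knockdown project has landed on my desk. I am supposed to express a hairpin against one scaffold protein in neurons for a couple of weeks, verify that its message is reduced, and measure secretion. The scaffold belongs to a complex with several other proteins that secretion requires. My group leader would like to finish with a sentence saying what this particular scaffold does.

That sentence assumes the other proteins are still there, and checking the scaffold's message won't tell me. Rbp RNAi in fly larval motor neurons lowers three partner transcripts, unc-13, cac and Rim, and only about a third of active-zone Unc-13A remains. I suspect those components are regulated and built as a unit. I can't predict from that what my hairpin will do, so I need to look.

I'll choose the three partners most capable of mimicking the phenotype and add an unrelated gene. I'll assay them with the target by efficiency-corrected qPCR in sorted knockdown and matched control neurons, budgeting enough independent samples to catch a 30–50% loss. A direct knockdown of the likeliest partner will give me a yardstick. A nonsignificant difference won't satisfy me unless the interval excludes a loss that matters. I'll also stain for each partner at release sites.

If they all hold, my sentence will name the scaffold as the likeliest cause. If one drops, I'll write it up as a combined perturbation and try putting that partner back.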